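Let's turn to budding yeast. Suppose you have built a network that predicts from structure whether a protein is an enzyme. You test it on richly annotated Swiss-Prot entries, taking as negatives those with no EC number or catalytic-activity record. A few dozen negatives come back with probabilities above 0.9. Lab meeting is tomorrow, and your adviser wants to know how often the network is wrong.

Count all of those as errors, and you may be penalizing the network for finding real enzymes. An entry can be packed with information and mention catalysis only in its name or a Gene Ontology term. Can you declare the network right, then, because it is confident? No, because models make confident mistakes too.

So cover up the predictions and sort all your negatives into four piles using their current records. Check qualifiers and cautions, and look first for pseudoenzymes, inhibitors and noncatalytic subunits, whose names will fool you. Explicit catalytic annotations go in pile one. Hints from names or families go in pile two. Known noncatalytic roles without catalytic evidence go in pile three, and anything unresolved goes in pile four.

Now uncover the predictions. For each pile, show its size, average probability and proportion flagged. Enrichment in piles one and two points toward bad labels, although annotations inferred from homology can share your network's mistakes. Calls in pile three are probably true errors. Bring your adviser three rates: all negatives, pile three alone, and piles three and four together.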